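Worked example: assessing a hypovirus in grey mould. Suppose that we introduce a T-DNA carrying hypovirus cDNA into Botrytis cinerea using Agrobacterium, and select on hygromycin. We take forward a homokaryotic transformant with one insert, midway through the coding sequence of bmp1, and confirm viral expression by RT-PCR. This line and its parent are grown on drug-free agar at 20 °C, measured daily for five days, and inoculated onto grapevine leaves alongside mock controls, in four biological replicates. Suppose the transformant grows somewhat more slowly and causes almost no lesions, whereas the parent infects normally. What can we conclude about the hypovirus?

The obvious reading is that the hypovirus slows growth and nearly abolishes virulence. However, the T-DNA interrupts bmp1, which encodes a MAP kinase that Botrytis needs to penetrate and infect plants. A mid-gene insertion should destroy its function, and a homokaryon has no intact copy to compensate. That loss alone would be expected to give slower growth and almost no lesions. RT-PCR confirms only expression, and all four replicates share the same disruption.

The phenotype therefore cannot be attributed to the hypovirus, because loss of bmp1 is enough to explain it. To assess the virus, compare several independent transformants carrying intergenic inserts with empty-vector controls.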